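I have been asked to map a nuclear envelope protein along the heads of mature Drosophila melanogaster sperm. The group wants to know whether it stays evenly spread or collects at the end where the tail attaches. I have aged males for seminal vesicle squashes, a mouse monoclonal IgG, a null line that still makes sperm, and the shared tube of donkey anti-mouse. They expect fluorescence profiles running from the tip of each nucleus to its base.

Although this is a nuclear envelope project, every profile ends beside the centriole. In mature sperm of this species, most tested goat and donkey IgG conjugates label that spot without any primary. The shared donkey antibody could therefore draw exactly the basal peak I am looking for, and another ordinary secondary would probably draw it too. The important decision is to use an anti-mouse VHH nanobody matched to my primary's subclass, or an anti-mouse chicken IgY.

I will work in this order.

1. I will squash seminal vesicles, fix them in methanol and block with BSA.
2. Wild-type and null slides will get the monoclonal. Another wild-type slide will get nonimmune mouse IgG of the same isotype and concentration, since my primary is also mammalian IgG and might stick. A fourth will get buffer alone.
3. After washing, I will leave the fluorescent VHH on all four overnight at 4 °C.
4. I will wash three times for five minutes in PBS with 0.1% Triton X-100 and three times in PBS, then counterstain DNA and mount.
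5. I will inspect mature sperm on the VHH-only slide first, at the settings intended for the profiles. The nuclear base must be blank, or I will change the dilution or reagent. Early spermatids cannot stand in here, because they can look clean with a secondary that labels mature sperm.
6. I will trace tip-to-base profiles for all four conditions and accept a basal peak only if it is missing from all three controls.

The support for these alternatives is qualitative and covers very few conjugates, so my own blank slide has to vouch for the one I buy. Nobody knows why the IgG binds, which means I cannot count on serum blocking or a shorter incubation to rescue the donkey antibody.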